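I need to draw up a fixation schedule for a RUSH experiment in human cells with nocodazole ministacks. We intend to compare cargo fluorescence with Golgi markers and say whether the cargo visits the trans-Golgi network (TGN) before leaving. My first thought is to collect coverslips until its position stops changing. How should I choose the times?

I can't use a flat curve as my stopping rule, because cargo can look stationary at the trans-Golgi and turn up in the TGN later. I'll make 60 minutes at 37 °C the standard chase, with immuno-EM samples at 25 and 40 minutes to address the route.

This behaviour isn't consistent across labs, so my first run will use cycloheximide and cover 25, 40, 60 and 90 minutes, tracking position plus ER and Golgi brightness. If cargo passes the trans-Golgi while the stacks are still bright, I'll keep the long schedule and infer no bypass.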